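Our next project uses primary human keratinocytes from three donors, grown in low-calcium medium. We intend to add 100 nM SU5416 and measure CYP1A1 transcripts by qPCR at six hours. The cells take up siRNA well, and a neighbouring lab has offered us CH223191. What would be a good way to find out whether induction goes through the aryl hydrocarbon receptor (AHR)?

Before accepting the offer, notice that you'd be using a blocker with an agonist and cell type for which you haven't calibrated it. Antagonism doesn't always transfer between ligands, however large the excess, and an unblocked response is easily misread as a receptor-independent one.

In short hepatoma reporter assays, 100 nM SU5416 plus 10 µM CH223191 can read almost like SU5416 alone, although the response needs AHR. If your cells behave similarly, you would wrongly exclude the receptor. That is only a suspicion for keratinocytes, because the cause is unknown and results differ between labs.

Check it with a pilot. Establish the time course, then titrate SU5416 to below its EC50 with and without 10 µM antagonist. Run 1 nM TCDD in parallel, which should be inhibited if the antagonist is working. Use CH223191 as evidence only at doses where SU5416 proves sensitive.

For the main test, deplete AHR with two independent siRNAs, verify loss of the protein, and compare induction with a non-targeting control in each donor.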